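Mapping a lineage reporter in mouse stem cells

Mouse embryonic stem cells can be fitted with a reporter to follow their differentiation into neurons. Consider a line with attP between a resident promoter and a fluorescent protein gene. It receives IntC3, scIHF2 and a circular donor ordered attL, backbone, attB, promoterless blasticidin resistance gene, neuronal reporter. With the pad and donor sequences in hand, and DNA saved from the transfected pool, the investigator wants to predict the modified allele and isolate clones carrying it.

Insertions recovered with IntC3 from two-site donors of this kind tend to be whole plasmids joined through attL. The predicted allele therefore runs resident promoter, attP, backbone, unreacted attB, resistance gene, neuronal reporter, attL, resident fluorescent gene.

This arrangement undermines a design based on phage biology. Entry through attB would place the resistance gene beside the promoter, whereas entry through attL puts the backbone between them. Blasticidin may then kill targeted cells, so a marker with its own promoter is the safer choice.

Genotyping must also cover each possible route. For attL entry, assay the promoter–backbone junction and the junction between the neuronal reporter and resident gene. For attB entry, assay promoter–resistance gene and backbone–resident gene. A circle that had already shed its backbone would give the promoter–resistance gene and neuronal reporter–resident gene products.

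Because the preference is known only from a single human locus, test all three routes in mouse cells. Complete the assignment in subclones by sequencing both junctions, amplifying across internal boundaries, and measuring copy number with a Southern fragment extending into neighboring DNA.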